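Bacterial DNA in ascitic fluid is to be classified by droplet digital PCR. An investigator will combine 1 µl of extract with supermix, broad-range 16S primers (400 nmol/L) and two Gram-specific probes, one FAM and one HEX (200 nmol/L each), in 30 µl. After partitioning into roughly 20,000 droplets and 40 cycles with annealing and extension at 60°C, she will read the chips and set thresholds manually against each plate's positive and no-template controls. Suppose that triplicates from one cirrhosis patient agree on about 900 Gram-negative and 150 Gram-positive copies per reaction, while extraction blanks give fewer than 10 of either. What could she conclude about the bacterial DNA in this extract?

Let's start with how crowded the droplets are, because that decides whether one class can mask the other. We have about 1,050 copies among roughly 20,000 droplets, so at most about 4.5% of droplets hold a Gram-negative template and 0.75% a Gram-positive one. The two could compete for the shared primers, but only inside the same droplet. Multiplying the fractions gives us roughly seven such droplets. Even if the Gram-positive signal vanished in all seven, we would lose only about 5% of that count.

Could the abundant class inflate the other instead, through dye spillover or a probe binding the wrong amplicon? To explain all 150 copies, about one Gram-negative droplet in six would have to cross the Gram-positive threshold. Spillover and weak mismatched binding usually shift the whole cluster modestly, which thresholds set against positive controls should accommodate. They would also give us excess double-positive droplets, whereas real Gram-positive templates give a separate cluster lit only in their own channel. We can see this on the two-colour plot she will already have, and nothing here suggests trouble.

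Then we have reagent DNA, which broad-range 16S primers readily pick up. Her extraction blanks put that below 10 copies, so the smaller signal is more than 15 times background and the larger more than 90 times. Background would have to be far higher to explain either.

So she can conclude that the extract contains both classes of bacterial DNA, with Gram-negative 16S copies predominating by about six to one, or roughly 86% of the total. With 1 µl of input, that is about 900 and 150 copies per microlitre of extract. These are gene copies, so we shouldn't read them as cell counts or proof of live infection, but the classification stands as mixed and predominantly Gram-negative.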